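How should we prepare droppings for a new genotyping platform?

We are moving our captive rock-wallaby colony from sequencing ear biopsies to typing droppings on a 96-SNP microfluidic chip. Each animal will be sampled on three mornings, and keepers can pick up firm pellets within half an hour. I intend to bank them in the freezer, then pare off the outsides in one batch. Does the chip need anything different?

The chip needs amplifiable host DNA, as any targeted panel does, and paring frozen pellets can cost you over half your calls. Change what the keepers do. Give them wide tubes holding the extraction kit's starting volume of lysis buffer. They should add a fresh pellet, shake to rinse host cells off its whole surface, and lift it out intact. The shaking is essential. Put the rinse straight into a −20°C freezer and extract only that, within a month. Performance with your species and chip is unproven, so first compare calls with your biopsy genotypes.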